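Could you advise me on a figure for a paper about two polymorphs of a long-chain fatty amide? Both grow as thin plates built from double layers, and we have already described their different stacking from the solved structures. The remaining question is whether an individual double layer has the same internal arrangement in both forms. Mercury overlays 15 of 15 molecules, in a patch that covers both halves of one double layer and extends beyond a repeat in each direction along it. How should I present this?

Use the overlay you have. A full match of 15 long molecules causes trouble when it is taken to prove that two entire crystals are alike, because the cluster may say nothing about neighbouring double layers. For that claim, you would need a complete overlay of 20 to 30 molecules and an XPac construct containing every molecule.

You are asking about the inside of one double layer, and your cluster covers both of its halves and both repeat directions. The region compared is therefore the region you want to describe.

1. Draw the superposition with one colour for each polymorph, viewed once along the layer and once perpendicular to it.
2. Put the match count and root-mean-square deviation in the caption, stating that the molecules belong to one double layer.
3. Give the atoms compared and the distance and angle tolerances in the methods.
4. Write that the polymorphs share a common double layer, and refer readers to your existing account of the stacking.

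There is no need for a larger cluster, which would eventually just encounter the stacking difference you already know about.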